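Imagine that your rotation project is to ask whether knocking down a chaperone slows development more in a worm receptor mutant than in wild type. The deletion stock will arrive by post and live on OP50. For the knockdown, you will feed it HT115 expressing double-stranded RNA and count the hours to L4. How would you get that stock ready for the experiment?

Most people genotype it and check growth on OP50, which misses background mutations that another food exposes. RB2355 is severely delayed on HT115, without RNAi, because of a mutation in the copper importer *chca-1* rather than its listed *lev-1* deletion. So time your stock against wild type on both OP50 and empty-vector HT115. Keep that lawn pure, since just 1% OP50 lessens the *chca-1* delay. If extra delay appears, test an independent null and genotyped outcrossed lines there. If the null grows normally, proceed with a mutant line that does too.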